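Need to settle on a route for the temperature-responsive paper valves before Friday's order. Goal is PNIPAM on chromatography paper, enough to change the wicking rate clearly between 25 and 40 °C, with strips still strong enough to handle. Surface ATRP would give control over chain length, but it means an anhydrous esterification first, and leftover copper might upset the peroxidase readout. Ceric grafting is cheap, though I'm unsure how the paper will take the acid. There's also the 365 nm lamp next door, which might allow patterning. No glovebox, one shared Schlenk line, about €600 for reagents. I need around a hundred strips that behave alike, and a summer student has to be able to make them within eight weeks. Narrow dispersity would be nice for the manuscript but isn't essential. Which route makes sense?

Go with ceric grafting. It fits your budget and a student's skills, and chromatography paper should tolerate a few hours in dilute acid at room temperature.

Order NIPAM (100 g), ceric ammonium nitrate, nitric acid, hexane for recrystallizing the monomer, and a single lot of paper. Start with 0.5 M NIPAM and 5 mM ceric salt in 0.05 M nitric acid. Bubble nitrogen through for 30 minutes before adding the initiator, then react at 20 to 25 °C, using a water bath to stay below the polymer's transition. Compare one, two and four hours, aiming initially for 10 to 30% weight gain, since heavy grafting can block flow at both temperatures.

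Graft sheets separated by plastic mesh, wash thoroughly in cold water, and cut all strips in the same machine direction. Measure wicking in a closed, humid box so evaporation at 40 °C doesn't mislead you, with plain paper to correct for viscosity.

In week one, check wet strength and run the peroxidase assay with and without enzyme, because residual Ce(IV) can oxidize the chromogen. Dilute acid and EDTA washes, followed by plenty of water, help remove it.

If switching or strength is still poor by week three, or patterning becomes essential, use benzophenone photografting with the lamp, so add a small bottle to Friday's order. ATRP is only worthwhile if chain length becomes the research question.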